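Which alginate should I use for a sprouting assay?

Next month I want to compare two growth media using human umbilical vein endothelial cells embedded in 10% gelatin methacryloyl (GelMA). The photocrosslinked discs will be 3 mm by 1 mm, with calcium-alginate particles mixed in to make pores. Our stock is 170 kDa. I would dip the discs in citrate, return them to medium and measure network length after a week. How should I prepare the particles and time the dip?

Best answer: Plan on shortened alginate and a 20-minute dip, but first test your stock in cell-free discs, because results vary from lab to lab.

Free alginate gels dissolve within 20 minutes, yet in GelMA discs like yours, 170 kDa material lingers after two days in citrate. At about 16 kDa, it clears by fluorescence in 48 hours.

To shorten it, stir 20 mg/mL sodium alginate in water, covered, for three days at 80 °C. Dialyze against water (3.5 kDa cutoff) and freeze-dry. Redissolve at 20 mg/mL, gel in 13 mg/mL calcium chloride, blend for 30 seconds and spin down the particles.

Cast discs with fluorescein-labeled versions of each alginate, plus alginate-free blanks, and verify that the labeled ones start clearly brighter. Leach at 37 °C in 55 mM citrate in phosphate-buffered saline. Image the centers at fixed settings after 20 minutes and 48 hours. Switch if only the shortened material reaches the blank, and keep your stock if it clears.

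With shortened alginate, 20 minutes leaves residue but still gives better vessel growth than solid GelMA. Forty minutes temporarily sets these cells back in dishes, and their limit when embedded is unsettled. Use 20 minutes, and report that alginate remains.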